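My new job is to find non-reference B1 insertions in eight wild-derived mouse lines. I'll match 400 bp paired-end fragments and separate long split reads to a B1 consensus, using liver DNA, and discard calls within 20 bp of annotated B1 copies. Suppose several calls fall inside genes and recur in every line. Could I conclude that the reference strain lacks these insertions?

The search recognises sequence, whereas the filter recognises a name and a fixed distance. Anything similar under another name survives, as does any signal displaced beyond that distance. Since these errors come from shared genomic sequence, they can recur in every sample.

B1, like human Alu, derives from 7SL RNA. In Alu searches, 7SL loci give false calls, and ordinary pairs reaching into reference copies give others hundreds of bases away. I suspect the same in mice, so I could be crediting all eight lines with insertions that none has.

I can't draw the conclusion yet. I'll borrow the human settings, excluding all candidates within 200 bp of 7SLRNA annotations and padding reference B1s by one measured fragment length for pair-only calls. Uniquely anchored long split reads will be exempt from that second mask. To check the widths in mice, I'll plot call density against distance to B1 and 7SL for each evidence type, and pad until any excess disappears. Then I'll test the surviving genic calls by PCR.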